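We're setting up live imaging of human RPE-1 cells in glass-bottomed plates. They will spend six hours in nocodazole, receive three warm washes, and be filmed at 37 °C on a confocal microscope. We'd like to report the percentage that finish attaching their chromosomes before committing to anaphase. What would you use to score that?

Your percentage depends on the order of two events, and the customary readouts show only the second. Assuming that the first must have preceded it is risky when the signal linking them tapers off, since a faint signal may fail to enforce the wait.

For you, the two events are the last attachment and the start of rapid cyclin B1 destruction. Scoring cyclin alone would count any premature exits as successes and push the percentage upward.

Budding yeast gives grounds for caution. Following washout from a long nocodazole arrest, cyclin B decline does not mean that the checkpoint is satisfied, and a majority of fully degrading cells can begin with Mad2 on kinetochores. Random activation of APC/C under weakening inhibition is probably responsible. That proportion hasn't been established for mammalian cells, so treat this as something to test.

Image tagged Mad2 and cyclin B1 together, preferably at endogenous levels, because extra Mad2 can alter the arrest. Cover the whole spindle so that a single positive kinetochore isn't missed, and calibrate your threshold on untreated late-metaphase cells. Score Mad2 when rapid cyclin loss starts, reporting cleared, still-positive and arrested cells separately. Finally, follow chromosome segregation as an independent check.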